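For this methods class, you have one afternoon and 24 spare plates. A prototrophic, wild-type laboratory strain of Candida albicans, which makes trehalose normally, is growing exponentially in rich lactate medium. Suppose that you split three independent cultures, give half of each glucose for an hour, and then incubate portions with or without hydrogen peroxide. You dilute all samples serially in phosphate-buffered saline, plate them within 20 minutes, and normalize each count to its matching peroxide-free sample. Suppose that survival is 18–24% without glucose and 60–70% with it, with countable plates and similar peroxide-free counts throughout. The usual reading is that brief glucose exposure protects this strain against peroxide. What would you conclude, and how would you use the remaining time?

The result to explain is roughly threefold better survival after glucose, so I would ask whether those counts could arise without any protection.

An hour of glucose might simply produce more cells, or make them plate better. Each count is normalized to its own peroxide-free sample, however, and those counts are similar, so neither extra growth nor a large difference in peroxide dose per cell is plausible.

Clumping deserves more thought, because Candida can form filaments and aggregates, and a clump gives a colony if any member survives. To turn 20% survival into 65%, each colony-forming unit would need four or five cells. That much aggregation should have cut the peroxide-free counts sharply in the glucose half, and it did not.

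Killing might also continue after sampling, through peroxide carryover or the stay in saline. Serial dilution greatly reduces the peroxide, the wait is short, and the controls share the same handling. Injured cells could be more fragile than those controls, but you have a wild-type strain with normal trehalose in a roughly isotonic buffer, and I see no reason to expect a dilution shock large enough to create this gap.

Finally, glucose could destroy the peroxide before it reaches the cells. From general chemistry, the two react far too slowly under ordinary culture conditions for that to matter. Glucose-fed cells might clear peroxide faster themselves, but that would be a mechanism of protection, and your claim does not specify one.

None of these offers a convincing rival, and the ranges are well separated across three independent cultures. I would conclude with good confidence that an hour of glucose protects this strain against this peroxide challenge, as measured by colony formation. I would add no experiment and leave the spare plates in the refrigerator. Spend the rest of the afternoon calculating the survival ratio for each split culture, plotting the three pairs, and writing up the result.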